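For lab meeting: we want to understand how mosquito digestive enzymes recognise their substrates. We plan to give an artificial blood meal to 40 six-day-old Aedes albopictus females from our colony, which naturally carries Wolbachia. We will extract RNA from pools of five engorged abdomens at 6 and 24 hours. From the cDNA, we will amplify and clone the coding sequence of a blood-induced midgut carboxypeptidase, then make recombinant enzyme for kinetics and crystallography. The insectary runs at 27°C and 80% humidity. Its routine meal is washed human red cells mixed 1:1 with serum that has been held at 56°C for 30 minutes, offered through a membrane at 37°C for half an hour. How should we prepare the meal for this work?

Let's start with what the meal has to do. It must get the females to engorge and switch on the carboxypeptidase gene so that we can recover its coding sequence. The kinetics and structure will come from recombinant protein.

Could heating the serum matter? Holding it at 56°C inactivates complement and some other labile components, but leaves plenty of protein, and the red cells add haemoglobin. That supplies the stimulus for digestive gene expression. Washing removes platelets and plasma, but the serum restores soluble protein and the cells retain ATP, which encourages feeding.

Could this meal induce the gene differently from whole blood? It might change the level or timing, which would matter if we were comparing expression. We only need enough transcript to amplify, however, and sampling engorged females at both 6 and 24 hours gives us good coverage. The meal will not alter the sequence the gene encodes.

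What about things carried along in the abdomen? Serum protease inhibitors and human carboxypeptidases could confuse assays on gut extracts, but they will not follow a cloned sequence into our enzyme preparation. Mosquito-specific primers will distinguish our target from human or Wolbachia RNA, and routine RNA purification should remove the haem that could inhibit amplification. Wolbachia is also a normal resident of this species, so we have no reason to clear it.

None of these differences reaches the enzyme we will actually measure. We should use the routine meal unchanged, with washed red cells mixed 1:1 with heat-treated serum and offered at 37°C for half an hour. I am very confident it will provide suitable RNA for cloning.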